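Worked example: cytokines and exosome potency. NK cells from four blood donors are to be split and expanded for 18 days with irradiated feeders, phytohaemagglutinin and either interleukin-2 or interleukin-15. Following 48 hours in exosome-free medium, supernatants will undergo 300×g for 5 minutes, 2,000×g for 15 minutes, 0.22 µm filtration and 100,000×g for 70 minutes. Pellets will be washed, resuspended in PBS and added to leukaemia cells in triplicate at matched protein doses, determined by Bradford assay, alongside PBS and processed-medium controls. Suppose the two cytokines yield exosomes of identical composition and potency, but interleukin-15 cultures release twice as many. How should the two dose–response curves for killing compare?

The two curves should overlap within experimental error, with the same slope, maximum killing and half-maximal dose.

The reason is that dosing by protein cancels the difference in yield. Exosomes of identical composition carry the same protein per particle, so a microgram from either culture contains the same number, and equal numbers of equally potent exosomes kill equally well. The interleukin-15 pellet will contain about twice as much protein and will simply be diluted twice as much to reach each dose.

Could debris from broken cells upset this by contributing to the Bradford reading? It would have to make up a large and unequal share of the two pellets. The low-speed spins and 0.22 µm filter remove cells and most large fragments, the wash reduces soluble protein, and both arms share donors, feeders and handling. Some small fragments will remain, but with little effect. As a rough illustration, if inactive debris made up 20% of the interleukin-2 pellet and the same amount accompanied twice as many exosomes, purity would rise from 80% to 89%. That is only a 1.1-fold shift in effective dose, too small to resolve with four donors.

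Killing should therefore rise with dose in the same way for both preparations, above the PBS and processed-medium baselines. The advantage of interleukin-15 will appear in the total protein or particles recovered, which will supply about twice as many doses per culture.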